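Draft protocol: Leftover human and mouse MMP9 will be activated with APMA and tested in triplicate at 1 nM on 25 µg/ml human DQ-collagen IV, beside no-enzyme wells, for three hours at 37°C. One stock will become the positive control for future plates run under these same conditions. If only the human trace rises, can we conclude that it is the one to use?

Comments: Spontaneous brightening of the substrate is the usual concern, but the no-enzyme wells account for that.

Two species' enzymes are meeting one substrate, and a pairing that fails can disguise a healthy enzyme as a dead one. Mouse MMP9 reportedly stays at blank level on this collagen even when active, for unknown reasons, and may well do so here. That misleads anyone judging the stocks' general activity, which calls for gelatin or peptide. You are asking only which stock lights up this particular assay. One that gives no signal is useless as its positive control whatever the explanation, so your conclusion would hold.

1. Run the plate as drafted, exciting at 495 nm and reading at 515 nm.
2. Subtract the blank slope from each enzyme's slope.
3. If only the human wells rise consistently, adopt that stock.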